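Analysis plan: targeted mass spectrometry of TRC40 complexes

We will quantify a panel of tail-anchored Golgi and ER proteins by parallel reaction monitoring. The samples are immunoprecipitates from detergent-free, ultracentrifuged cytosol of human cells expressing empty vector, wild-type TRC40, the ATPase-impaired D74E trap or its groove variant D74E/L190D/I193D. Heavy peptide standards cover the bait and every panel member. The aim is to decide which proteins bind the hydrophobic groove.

Before acquisition, we will inspect each transmembrane segment and flag central histidines as predicting retention by L190D/I193D. Backup targeting routes will not enter this prediction, since even Sec61β needs the groove to be trapped.

We will also add D74E/L190K/I193K. Subtracting the aspartate variant as background could erase real clients, because its negative patch may change which segments fit. Golgin-84, CASP and giantin all remain bound to it.

For each construct, we will calculate R = (client/bait) ÷ (client/bait in D74E), examine both gains and losses, and confirm them by blotting. Proteins enriched over empty vector will be classified as follows.

- Loss with aspartates supports ordinary groove binding.
- Retention with aspartates but loss with lysines suggests charge-sensitive groove binding.
- Retention or gain with both suggests another mode, possibly chaperoning.

No protein will be called groove-independent without the lysine result. The electrostatic explanation is a hypothesis resting on a few related golgins, so we will test it by replacing the histidine in retained candidates.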